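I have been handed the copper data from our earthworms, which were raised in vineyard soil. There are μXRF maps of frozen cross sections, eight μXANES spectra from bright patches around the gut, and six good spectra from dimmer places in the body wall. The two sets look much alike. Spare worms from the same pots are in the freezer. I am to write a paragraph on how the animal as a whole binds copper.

Before writing, I should ask why those six spectra are good. A microbeam needs plenty of copper, so my dimmer places may still be enriched. Their resemblance to the gut patches tells me nothing about truly dilute tissue, which could hold most of the copper on another ligand. More such points would not help. I will check their counts against the map histogram, measure bulk XANES on the spare worms while frozen, and compare hotspots with bulk using identical standards and calibration. Until then, my paragraph covers only the measured locations.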